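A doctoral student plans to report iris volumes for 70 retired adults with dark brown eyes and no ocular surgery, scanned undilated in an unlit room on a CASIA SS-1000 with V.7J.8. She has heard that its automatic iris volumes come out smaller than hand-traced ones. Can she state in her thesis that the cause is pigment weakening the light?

What can she state as fact?

The automatic outlines cut off the root and often the pupil margin, even on clear scans. Volumes average 7-10% below expert tracing, varying widely between eyes.

Can she name pigment as the cause?

She can offer it only as a candidate, alongside a different software boundary rule and some overdrawing by readers.

Which volumes should she report?

A uniform adjustment leaves individual errors, so she should extend every slice's outline to the ciliary body junction and pupil margin, fix misplaced recess points and surfaces, and report the recomputed volumes.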